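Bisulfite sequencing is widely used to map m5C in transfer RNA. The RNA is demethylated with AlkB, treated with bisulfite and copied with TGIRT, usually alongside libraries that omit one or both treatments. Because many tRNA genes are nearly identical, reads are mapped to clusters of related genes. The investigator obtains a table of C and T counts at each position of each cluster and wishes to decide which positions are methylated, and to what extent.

Before interpreting a count, list the base that each expressed member encodes there. At mixed C/T positions, uridines can add signal as well as dilute it. In particular, acp3U at 20, 20a or 20b resists AlkB and is often read as C after TGIRT. Thus:

C/(C+T) ≈ f·m + (1−f)·e

Here f is the C-encoding share of transcripts, m is their conversion-resistant fraction, and e is the frequency with which U-encoding transcripts read as C. Simply dividing by f magnifies the false contribution unless e is negligible.

Separate the members by sequence differences away from the queried base, and obtain f and e from the AlkB-only library. The value of e depends on reaction conditions and must be measured locally. Where members cannot be separated, inspect clusters encoding only U at that position for AlkB-resistant mismatches.

Accept m5C only when independently assigned C-encoding reads retain C, or when retention clearly exceeds (1−f)·e. Otherwise exclude a mixed position 20 as probable uridine misincorporation. Identifying the modification as acp3U requires independent evidence, such as mass spectrometry.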